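Dear student,

Calcium precipitation is supposed to tell a chemist how much alginate, a natural thickener, has been extracted from seaweed. One dries the pellet and weighs it. After a mild extraction, however, much of that weight can be other substances, and the yield is flattered.

Likewise, acid production is supposed to reveal how hard cells can run glycolysis. Yet some signal persists with no sugar supplied, probably from another acid source or an overestimate of the rate. In both cases, people measure a sum and report it as one of its terms.

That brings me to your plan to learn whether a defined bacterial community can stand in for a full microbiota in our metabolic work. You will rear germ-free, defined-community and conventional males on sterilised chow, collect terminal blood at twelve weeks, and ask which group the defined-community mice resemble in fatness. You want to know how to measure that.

Any whole-body reading is also a sum, and its unwanted terms matter most when the wanted one is small. Your mice will have just 2–4 g of fat, while a germ-free caecum weighs about 3 g. Its contents are your extra precipitate, your unexplained acid: EchoMRI credits them to fat, sometimes slightly and sometimes heavily. With that reference group shifted upward, you could misjudge what your community restores.

Do as the careful chemist does, and measure the component itself. Don't rely on caecum-corrected body weights, which leave the reading unchanged, or caecum-free rescans, which raise it in conventional animals. Let me weigh the mice, remove and weigh their caeca, and hand you coded carcasses. Then dissect the interscapular brown, inguinal and visceral depots to fixed landmarks, and make those weights your primary outcome.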